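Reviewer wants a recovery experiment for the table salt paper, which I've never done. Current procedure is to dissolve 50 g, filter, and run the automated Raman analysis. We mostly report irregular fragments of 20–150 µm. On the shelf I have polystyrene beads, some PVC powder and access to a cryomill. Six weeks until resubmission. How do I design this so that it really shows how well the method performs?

Spike the salt with counted, irregular fragments before dissolving it, run the unchanged procedure, and report recovery by size and polymer. Beads alone would flatter the method because they are so easy to detect and identify.

1. In weeks one and two, cryomill the polymers you report most, probably PE, PP and PET, and add the PVC if its grains are irregular. Wet sieve into 20 to 50, 50 to 100 and 100 to 150 µm fractions. Coloured source plastics are easier to distinguish from background, but check that they give good Raman spectra.
2. Prepare low-background salt by filtering brine and recrystallising it under cover.
3. For each spike, place about 30 to 50 particles per size class on a glass chip, photograph and measure them, then rinse them onto 50 g of salt. Subtract any left on the chip. If the smallest are unmanageable, use aliquots of a stirred ethanol suspension, counting at least five to establish the dose and its scatter.
4. In weeks three and four, run five spiked replicates per polymer or known mixture, three unspiked controls and three procedural blanks. Add three replicates near your typical sample count, and three in a real salt with matching unspiked portions, since insoluble residue can hide particles.
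5. Keep the Raman settings and match threshold exactly as in the paper. Also analyse particles counted directly on a clean filter, which separates identification failures from handling losses. If your routine uses fast mapping, weak spectra, especially at edges, can go unassigned, so fragments may be undersized, split or missed. This doesn't affect every setup, so check by overlaying the map on an optical image and comparing counts and areas. Take a spectrum of about 20 s near the centre of any unassigned particle to see whether it is missed plastic.
6. Calculate recovery as the spiked count minus the unspiked count, divided by the number added. Report means and standard deviations, leaving the last fortnight for repeats and writing.

Recovery of around 80% or better is generally respectable, and the smallest class will probably be lowest. Report that openly and leave the original counts uncorrected, discussing the likely underestimate.

Do one pilot run first, and book the cryomill now, because PE and PP often need several well-cooled cycles to yield enough fines.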